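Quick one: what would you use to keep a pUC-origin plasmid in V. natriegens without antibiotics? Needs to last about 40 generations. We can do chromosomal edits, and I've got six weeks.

I'd delete chromosomal thyA and put thyA, with its own promoter, on the plasmid. Cells that lose it die without thymidine, so 40 generations is realistic, and construction should take about three weeks.

Make the deletion with 100 to 200 µg/mL thymidine throughout, cloning the plasmid in parallel. If you recover only wild type, introduce the plasmid first and then delete. Use defined medium for the run, with casamino acids if needed, since rich media can contain enough thymidine to weaken selection.

If you need rich medium, a toxin-antitoxin module such as hok/sok needs no chromosomal edit, though it is leakier. Plasmid-borne asd is another option, but introduce it before deleting the second of the two chromosomal asd genes, since added diaminopimelate (DAP) doesn't appear to rescue their loss.

Check retention with four 1:1000 passages, then plate with thymidine and patch 100 colonies to score the plasmid. Test your current plasmid this week too, as it may already be stable enough.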